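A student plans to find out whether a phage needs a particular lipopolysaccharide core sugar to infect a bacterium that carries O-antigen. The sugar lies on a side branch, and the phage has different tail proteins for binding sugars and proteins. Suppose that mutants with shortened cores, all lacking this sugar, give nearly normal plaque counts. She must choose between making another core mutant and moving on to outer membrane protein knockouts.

**Do the plaques rule out the sugar?**
No. Truncation also removes O-antigen, which can expose a protein that bypasses the sugar. This happens with Gifsy-1 on Salmonella and is a risk for her phage.

**What would test it?**
If her core allows, she should delete only the branch in the smooth parent, confirm O-antigen by silver staining, and complement. Resistance reversed by complementation shows that the sugar is required.

**Which option should she take?**
She should make that core mutant first, and later confirm any protein receptor in smooth cells.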